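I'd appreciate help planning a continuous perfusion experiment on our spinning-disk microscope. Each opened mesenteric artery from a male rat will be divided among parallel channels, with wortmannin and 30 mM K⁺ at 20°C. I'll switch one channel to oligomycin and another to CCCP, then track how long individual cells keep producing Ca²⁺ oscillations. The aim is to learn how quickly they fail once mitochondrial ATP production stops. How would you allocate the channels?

Allocate six, because time to silence need not be time to ATP depletion. Oligomycin raises reactive oxygen species (ROS) in this tissue, and that accounts for at least some of its inhibition. CCCP silences the cells by a different route. The mitochondrial antioxidant MitoTEMPO separates them by easing only oligomycin's effect. Since laboratories report differing outcomes, establish this on your own rig.

1. Supply three channels with vehicle, 1 µM oligomycin or 1 µM CCCP. Give the other three the same treatments plus 10 µM MitoTEMPO.
2. Record baselines and switch all channels on the same schedule. Accept only runs in which vehicle and antioxidant-only tissue stays rhythmic.
3. Follow total ROS and superoxide in matched pieces, as superoxide alone can miss the change.
4. Look for protection exceeding any effect of MitoTEMPO itself. Inhibition relieved this way should not count as ATP dependence, although partial protection allows both causes.
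5. If there is no protection, verify that the antioxidant prevented any ROS increase.

For either drug that still inhibits with MitoTEMPO, measure ATP along the same time course before interpreting the delay.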